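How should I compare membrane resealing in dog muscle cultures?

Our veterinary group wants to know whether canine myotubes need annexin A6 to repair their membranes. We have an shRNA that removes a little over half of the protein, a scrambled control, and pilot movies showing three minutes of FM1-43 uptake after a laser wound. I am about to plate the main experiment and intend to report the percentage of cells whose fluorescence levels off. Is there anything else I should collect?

Best answer: Record whether each wounded cell is still there an hour later. Partial depletion can give creeping rises or very high plateaus, probably because residual protein varies. About half the traces may be unclassifiable, so counting only obvious failures can understate the defect.

1. Plate on gridded glass. Annexin-depleted myoblasts may not fuse, and if yours do not, add the shRNA about eight hours into differentiation.
2. Photograph each field, note its grid code, and number the targets and some unwounded neighbors.
3. Wound in 2 mM calcium at a dose most controls survive. Label traces repaired, unrepaired or undetermined.
4. Photograph again one hour after wounding.
5. Divide missing wounded cells by all wounded cells, whatever their traces showed. Compare this fraction with the scrambled control, and report the dye categories alongside.

Results are mixed across laboratories, so check the approach in your dog cells. Unwounded neighbors should stay attached in both groups, remaining cells should pass a viability stain, and clearly unrepaired traces should predict loss. If depletion weakens adhesion or dead cells stay stuck, this endpoint is unsuitable.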